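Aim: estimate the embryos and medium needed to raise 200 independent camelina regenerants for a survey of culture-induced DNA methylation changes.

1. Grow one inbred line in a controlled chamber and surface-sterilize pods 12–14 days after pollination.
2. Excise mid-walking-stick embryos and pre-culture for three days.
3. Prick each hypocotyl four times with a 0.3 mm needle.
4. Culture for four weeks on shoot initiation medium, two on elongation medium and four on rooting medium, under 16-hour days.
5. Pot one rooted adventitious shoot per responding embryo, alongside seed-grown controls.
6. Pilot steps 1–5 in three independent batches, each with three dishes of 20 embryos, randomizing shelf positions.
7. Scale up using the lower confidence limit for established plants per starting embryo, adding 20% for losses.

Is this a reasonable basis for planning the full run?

An immature embryo differs from a leaf or hypocotyl segment in already having a shoot meristem, so it can yield a plant simply by germinating. Counting those plants would inflate your yield and dilute the methylation survey. However, you specify adventitious shoots, and wounding the hypocotyl gives them an expected origin below the cotyledons that can be distinguished from the original apex. Taking only one per embryo also avoids counting sibling shoots from one regeneration event as independent.

Embryo responsiveness can change quickly with development, and days after pollination are an imperfect guide to stage. Here you also select by morphology, using one inbred line in a controlled chamber, so the pilot material should represent the full run. Camelina lines may differ in regeneration, but you are measuring your own line's response instead of borrowing a rate.

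Another concern is that shoots may form readily yet root poorly, flower in culture or die after potting. That would undermine an estimate based on shoot counts, but yours uses established plants per starting embryo and so includes these losses. The pilot's 180 embryos should give useful planning precision, and disagreement among the three batches would lower a confidence limit that reflects batch variation, making the order more conservative.

As a rough illustration only, a lower limit of 25% would call for 800 embryos, or 960 with your allowance. That means 48 initiation dishes and about 1.2 litres per fill at 25 mL each. Because the pilot runs through every stage, it will also show how much elongation and rooting medium you consume. The extra 20% partly overlaps with losses already counted, but it is a reasonable cushion for handling a larger run.

I would go ahead as planned. I am fairly confident that this is a sound basis for reaching 200 independent regenerants, and a modest surplus looks more likely than a shortfall.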